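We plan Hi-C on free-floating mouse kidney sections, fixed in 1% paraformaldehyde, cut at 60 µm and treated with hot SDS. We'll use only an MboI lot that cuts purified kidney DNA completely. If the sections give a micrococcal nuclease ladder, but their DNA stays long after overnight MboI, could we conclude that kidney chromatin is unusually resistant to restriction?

Most people would blame inactive enzyme, but your purified DNA test covers that. My concern is how far the enzyme must travel, because whatever a reagent fails to reach looks resistant. Protein clumped on beads yields fewer identifications after cool digestion than with a hot protocol, possibly because the clumps stay closed to the protease.

Your buried nuclei could likewise go uncut, and you would credit kidney biology with an effect of sectioning. In liver, MboI digests poorly above about 10 µm even where micrococcal nuclease works, perhaps because it is larger. For kidney this remains a suspicion.

Compare MboI digests of 10, 20 and 60 µm sections on a gel. If thickness is responsible, the thinnest should give the shortest smear. Get strength from fixation, starting with 1% paraformaldehyde for 4 h at 17°C, and plan on cutting at 8–10 µm.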